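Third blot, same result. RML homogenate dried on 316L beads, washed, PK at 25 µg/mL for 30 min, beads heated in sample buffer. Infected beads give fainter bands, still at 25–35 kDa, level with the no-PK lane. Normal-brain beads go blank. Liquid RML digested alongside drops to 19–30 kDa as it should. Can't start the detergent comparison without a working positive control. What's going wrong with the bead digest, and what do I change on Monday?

Your digest is probably working. Normal-brain beads clear and liquid RML shifts, so you have a usable positive control, provided the normal-brain beads give a strong band without PK. PrPSc dried onto steel can survive PK as fainter, unshifted bands, possibly because adsorption shields the cleavage sites. That mechanism is unproven, but an N-terminal antibody would test whether the protein is still full length.

On Monday, keep your PK conditions and start the comparison. Shake the beads during digestion, stop with PMSF and add sample buffer directly to the digest, so you don't discard any released 19 to 30 kDa material. Titrate to 50 and 100 µg/mL only if normal-brain beads stop clearing. Stronger digestion might give a shift, but you don't need one.

Score any PK-resistant PrP, shifted or not, against water-washed and NaOH-treated infected beads, with normal-brain beads on every blot. Include no-PK lanes, since a detergent could make PrP digestible without removing it. Should you need the classic pattern, try eluting in sarkosyl before digesting, accepting some loss.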